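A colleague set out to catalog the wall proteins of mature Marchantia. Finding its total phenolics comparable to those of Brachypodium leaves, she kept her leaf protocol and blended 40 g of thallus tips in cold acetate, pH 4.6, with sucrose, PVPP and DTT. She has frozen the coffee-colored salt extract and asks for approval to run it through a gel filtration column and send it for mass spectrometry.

I recommend starting again with fresh thalli. That color indicates oxidized phenolics, which can become attached to proteins, and her column will not remove it. Comparable phenolic totals gave false reassurance, because DTT by itself fails to protect this species under acidic conditions. Her next buffer should contain 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM DTT and PVPP, corrected to pH 4.6, before the blades touch any tissue. TCEP retains its activity at that pH and limits oxidation from the outset. She should see a tan extract and sharp gel bands before booking the instrument.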